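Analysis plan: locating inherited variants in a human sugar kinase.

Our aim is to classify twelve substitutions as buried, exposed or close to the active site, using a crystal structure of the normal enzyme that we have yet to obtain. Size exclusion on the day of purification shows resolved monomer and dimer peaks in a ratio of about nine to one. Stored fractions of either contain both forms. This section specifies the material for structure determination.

The usual first choice would be to screen the monomer, or to combine the fractions because they interconvert. Either could leave us without a structure. With slow exchange, fresh pools are distinct samples, possibly only one will crystallize, and an initially scarce dimer can become the majority within days. This rationale rests on a single protein, so we will measure the conversion and test both forms.

We will fractionate and screen half the next preparation immediately, holding the rest at 4 °C and at least several mg/mL. Dimer share, D/(M + D) from peak areas, will be measured daily at constant load for three days or more. The held portion will be fractionated when that share stabilizes, or earlier if void signal rises or recovery declines.

Both pools will go directly into identical screens at equal mass concentration and temperature. We will log species and hours since elution, and retry any failed repeat with newly separated protein. Variant mapping will follow refinement, noting which pool supplied the crystal.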